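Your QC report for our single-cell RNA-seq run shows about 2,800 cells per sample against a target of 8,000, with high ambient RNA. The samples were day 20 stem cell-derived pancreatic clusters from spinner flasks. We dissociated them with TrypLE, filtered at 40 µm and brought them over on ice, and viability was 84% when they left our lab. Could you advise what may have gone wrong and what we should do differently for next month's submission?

The likeliest explanation is that cells kept dying between dissociation and loading, which would both lower recovery and release ambient RNA. An 84% viability at departure leaves little margin for fragile endocrine cells. In order, I would address:

- Dissociation damage and delay. Wash the clusters well, use TrypLE at 37°C for about 10 to 15 minutes, and pipette gently with wide-bore tips. Dilute into medium with 10 µM Y-27632, and aim to load within 30 minutes.
- Debris and overcounting. Wash twice in cold, calcium-free PBS with 0.04% BSA, spinning at 200 to 300 g for five minutes. Count with AO/PI, since debris can inflate trypan blue counts.
- Clumping in transit. Use low-bind tubes, then refilter and recount just before loading, aiming for 700 to 1,200 cells/µL and 90% viability.

To separate these, do a mock submission, counting immediately and after 30, 60 and 90 minutes on ice. Falling live counts without clumps indicate death, while a gap between counting methods indicates overcounting. In the existing data, high mitochondrial fractions would support damage. Check the barcode rank plot too, as high background can hide real cells, and CellBender may help salvage the run.

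If viability stays low, add dead cell removal. If timing is the obstacle, fix the cells straight after dissociation for a compatible assay such as 10x Flex.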